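Tethering assays measure whether a protein can join membrane vesicles together. The yeast complex CORVET can fail on vesicles formulated for its relative HOPS, although it is fully functional. In the same rich lipid background, it needs several times more of the lipid PI3P.

Touch tests measure the force that makes an animal withdraw. Filaments selected for rat paws often stop short of the force needed on the chin during feeding, so a sensitive chin can seem unfeeling. In both methods, an inherited range ends before the response begins.

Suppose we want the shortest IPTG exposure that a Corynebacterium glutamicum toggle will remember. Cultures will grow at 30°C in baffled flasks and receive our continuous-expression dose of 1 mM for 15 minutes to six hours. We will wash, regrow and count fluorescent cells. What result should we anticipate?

Here too the strength comes from another job, and demanding cases may stay at baseline for want of input. With 1 mM standing in for the HOPS recipe or paw filaments, anticipate that short pulses may fail, exaggerating the time the circuit needs.

Dose can determine a toggle's minimum pulse. In E. coli, a fivefold increase can shrink hours to about 30 minutes, probably by hastening repressor inactivation. In this host, that remains a possibility to test.

1. Pair 1, 2.5, 5 and 10 mM with each of 15, 30, 60 and 360 minutes, checking growth.
2. Wash twice and allow several doublings. A control lacking feedback should lose its fluorescence.
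3. For each dose, report the shortest pulse that switches the fraction you need.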